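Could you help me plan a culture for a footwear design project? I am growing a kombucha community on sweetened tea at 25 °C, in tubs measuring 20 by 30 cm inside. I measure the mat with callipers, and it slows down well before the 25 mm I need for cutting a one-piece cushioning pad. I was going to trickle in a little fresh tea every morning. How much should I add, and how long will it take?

Start with 60 mL daily, which is 0.1 times your 600 cm² area and gives a depth of 1 mm. However, secure the mat first. Even that trickle can submerge a floating mat, so that successive new ones form without bonding.

Suspend acid-resistant woven stainless steel mesh rigidly and level, and fill with inoculated tea until the meniscus touches it. Begin with 1 mm openings, which let cellulose grow in yet peel away. Around 0.2 mm it fails to attach, and at 2 mm you leave more behind. Start feeding once the mat has formed in the mesh, and keep the mesh stationary.

These settings come from one Komagataeibacter xylinus strain in laboratory medium and may not transfer to kombucha. Try apertures and feeds on either side in jars, including one without mesh, and score attachment, separation and harvest residue.

Allow at least a month, revising that from daily measurements. If gaps develop, check the attachment before cutting back the tea. At harvest, peel, wash and slice vertically. Layers are acceptable provided they do not slide apart.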